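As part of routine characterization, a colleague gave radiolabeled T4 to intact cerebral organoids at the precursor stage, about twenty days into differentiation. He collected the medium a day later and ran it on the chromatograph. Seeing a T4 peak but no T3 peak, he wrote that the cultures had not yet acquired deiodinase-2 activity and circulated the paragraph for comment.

This conclusion does not follow, because young organoids can have active enzyme yet release no detectable T3. They may retain or degrade it, and the cause is unresolved. He should sonicate organoids of the same age and incubate the material with tracer, 1–2 nM T4, and 20 mM dithiothreitol, adding 10 nM unlabeled T3 to shield the product from deiodinase-3. After 1–3 hours at 37°C, he should extract the whole reaction with methanol and compare its labeled T3 with tissue-free blanks. That tests for the enzyme without requiring export.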